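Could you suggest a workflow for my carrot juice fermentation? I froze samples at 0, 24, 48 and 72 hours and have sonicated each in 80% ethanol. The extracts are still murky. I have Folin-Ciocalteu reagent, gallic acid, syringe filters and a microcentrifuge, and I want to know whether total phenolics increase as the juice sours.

Add the reagents while the extracts are still murky. Shake, pipette, complete the Folin reaction, then filter through 0.22 μm nylon and read promptly at 760 nm. Give standards and blanks identical handling and timing.

Solids can hold reactive material even after sonication, so filtering or hard spinning beforehand may cost a fifth to a third of the signal. That loss can shift during fermentation and hide an increase. Carrot may behave differently, as the evidence is limited, so try both orders on your 0 and 72 hour extracts.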